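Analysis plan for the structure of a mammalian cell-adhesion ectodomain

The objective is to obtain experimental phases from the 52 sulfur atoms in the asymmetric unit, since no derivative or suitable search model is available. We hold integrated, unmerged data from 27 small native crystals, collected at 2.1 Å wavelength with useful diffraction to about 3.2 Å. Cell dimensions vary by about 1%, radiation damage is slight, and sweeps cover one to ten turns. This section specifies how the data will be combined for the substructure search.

The customary first step is merging in AIMLESS and dropping unpromising crystals, but residual scaling errors can overwhelm sulfur's roughly 1% differences. We will instead merge every consistently indexed set in phenix.scale_and_merge, using local scaling and anomalous weighting, with Friedel mates separate and minimum_datafile_fraction at 0.05. Only if signal remains weak will we consider exclusions or further collection, aiming for multiplicity of several hundred and I/σ well beyond 100. Because support for this approach is narrow, we will compare anomalous correlations and SHELXD outcomes against AIMLESS and XSCALE merges.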